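A predatory bug that has spent two days eating moth eggs will leave most small caterpillars alone, even when offered nothing else. One kept on caterpillars throughout eats far more. The first is probably running on reserves. The general point is that two identical test dishes can hold animals in quite different states, because the effects of earlier conditions take time to fade.

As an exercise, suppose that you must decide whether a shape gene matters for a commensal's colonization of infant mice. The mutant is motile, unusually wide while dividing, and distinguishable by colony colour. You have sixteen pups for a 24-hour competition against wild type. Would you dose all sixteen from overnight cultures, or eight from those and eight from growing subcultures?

To solve this, notice that the options differ in what the organisms experience before testing. Replication reduces noise, but cannot expose a carried-over state that all replicates share. The bacteria correspond to the bugs, their culture to the earlier diet, and the gut to the dish.

The bugs cannot tell us which culture favours the mutant. For that you need to know that some shape mutants look normal in stationary phase, and that growth in the host need not reveal their weakness. On limited evidence, a deficit of around fiftyfold can read as under twofold. Sixteen pups could thus agree on a misleading answer.

Choose the split design, since overnight inocula alone cannot show that this gene is dispensable. Harvest both strains in exponential phase for one group and both in stationary phase for the other. Check their shapes and match viable doses by plating. Calculate CI = (mutant/wild type recovered) / (mutant/wild type inoculated), compare log(CI) between groups, and report each with its phase.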